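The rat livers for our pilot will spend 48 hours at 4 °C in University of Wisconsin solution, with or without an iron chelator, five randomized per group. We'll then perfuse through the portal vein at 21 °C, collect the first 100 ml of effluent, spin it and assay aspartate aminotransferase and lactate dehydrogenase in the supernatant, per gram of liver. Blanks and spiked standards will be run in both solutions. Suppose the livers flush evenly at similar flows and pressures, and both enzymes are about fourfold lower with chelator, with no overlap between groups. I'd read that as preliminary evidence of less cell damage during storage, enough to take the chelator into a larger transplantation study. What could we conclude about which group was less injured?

I'm measuring enzyme washed out of the liver, so I need to ask whether the chelator group could yield fourfold less without having leaked less.

Poor washout could do it, since a badly injured liver can trap enzyme in unperfused regions. But even flushing at similar flows and pressures argues against that, and 100 ml is many times the vascular volume of a rat liver. Collection starts with the first effluent, so I'm not discarding the enzyme-rich fraction. Some enzyme could seep into the storage bath, but without flow, proteins diffuse only millimetres in two days, so most should await the flush. Swelling could alter the per-gram denominator by tens of percent, far short of fourfold.

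Could the chelator suppress the assays? Neither enzyme needs iron, and blanks and spikes in both solutions test for interference. Fresh spikes wouldn't reveal slow inactivation during storage, but that would have to affect two unrelated enzymes about equally, with no evident mechanism.

The spin removes detached cells and membrane blebs. To explain the result, though, about three quarters of the treated livers' released enzyme would have to be in the pellet. Hepatocytes hold most of these enzymes and don't readily wash out whole, and blebs carry only a small share of their cytoplasm. Detached endothelial cells could go unnoticed, so my readout mainly reflects hepatocyte membrane damage. Endothelial survival and injury on warm reperfusion remain open, but those are questions for the transplantation study.

Chance is an unlikely explanation, since complete separation of two randomized groups of five has a two-sided probability of 2 in 252.

Given that result, I'd conclude that the chelator group most likely suffered less cell damage during storage, and I'd take this preliminary evidence forward into the larger study as planned.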